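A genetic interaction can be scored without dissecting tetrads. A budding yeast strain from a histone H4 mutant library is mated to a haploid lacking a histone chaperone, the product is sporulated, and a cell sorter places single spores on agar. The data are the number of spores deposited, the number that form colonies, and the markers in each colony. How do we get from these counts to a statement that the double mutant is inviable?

For unlinked mutations in a diploid, expected double-mutant colonies = N × 1/4 × b × v, where N counts spores, b is background survival and v is the double mutant's relative viability. Requiring the second H3-H4 deletion too makes the fraction 1/8. A shortage therefore measures b × v.

Now suppose the library stock has become diploid. It keeps its markers and mates, producing a triploid. Each of sixteen chromosomes then segregates two against one, so nearly every spore is aneuploid. Thus b collapses and the marker ratios shift, even when v = 1.

Hence, before crossing, measure the stock's DNA content by flow cytometry against known haploids and diploids.

Even in a haploid, v may reflect secondary mutations, which every repeat from that stock shares. To separate them, integrate the allele into a fresh haploid, verify it by flanking PCR and sequencing, and cross in the second H3-H4 deletion. Build a wild type identically, check ploidy, and cross several independent isolates. Infer lethality only if it recurs and follows the double-mutant genotype.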